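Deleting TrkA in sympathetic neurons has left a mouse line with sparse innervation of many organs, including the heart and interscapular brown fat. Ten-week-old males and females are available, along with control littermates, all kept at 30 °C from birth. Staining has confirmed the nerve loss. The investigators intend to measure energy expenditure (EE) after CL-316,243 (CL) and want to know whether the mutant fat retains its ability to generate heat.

Start with what the calorimeter adds together:

`EE = resting metabolism + cold response + handling and movement + CL response`.

Provided β3 receptors and Gs signaling are intact, CL activates fat without nerves. Its effect nevertheless has two ceilings:

`CL response ≈ the lesser of what fat can burn and what oxygen supply permits`.

Pentobarbital removes movement, but also lowers the supply ceiling. Controls can compensate, whereas mice with widespread sympathetic loss probably cannot. Identical fat can then give very different readings. Subtracting a saline response cannot repair this, because saline never creates the same oxygen demand. The evidence is limited and the supply mechanism is inferred, but the practical consequence is to measure awake and handle the other terms separately.

1. Minimize the cold term by placing each weighed mouse alone in a metabolic cage at 33 °C.
2. Let exploration fade during about 90 minutes of recorded acclimation.
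3. Expose the handling term with a saline injection. Use pilot traces to choose one recovery interval for everyone.
4. Administer CL subcutaneously at 1 mg/kg and record for three hours.
5. Remove the resting term by calculating `induced EE = sustained mean − settled baseline`. Begin with a common 40–180 minute window and confirm that both injection spikes fall outside it.
6. Account for size with `induced EE ~ genotype * sex + body mass`. Contrast genotypes within each sex and check whether movement explains any difference.

Supply might still limit an awake mutant, so next remove the circulation altogether. Digest fresh brown fat with collagenase and read steady oxygen consumption at baseline and after successive additions of 1.25 µM CL, 1 µM oligomycin, and 10 µM FCCP. Run genotypes simultaneously, then repeat in opposite chambers. Report basal and basal-normalized rates.

Normalization discards the amount of thermogenic machinery, so also quantify depot mass, UCP1, and respiratory chain proteins. When all these tissue measures are normal, a remaining whole-animal deficit points outside brown fat.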